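A biologist who sees more engulfing cups on Hydra cells naturally expects more fluid-filled vesicles. With the channel blocker gadolinium, the cups increase but the labelled vesicles do not detectably follow. The cups may abort, or poor acidification may conceal the dye.

A microbiologist similarly expects an enzyme from any gene whose internal repeat keeps the reading frame. Yet a single additional residue can leave no detectable activity, for reasons still unknown. Each has counted something necessary as though it were sufficient.

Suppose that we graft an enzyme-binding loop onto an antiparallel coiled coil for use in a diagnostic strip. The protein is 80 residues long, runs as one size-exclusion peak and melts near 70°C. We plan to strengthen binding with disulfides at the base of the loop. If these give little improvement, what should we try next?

So far the supporting structure has been approved on preliminary evidence, which can remain excellent when a subsequent requirement is missed. The clean peak and high melting point resemble the cups and the open frame. The missing measurement is how often the loop adopts its binding geometry. Overestimating that fraction could lead us to discard a usable graft.

The parallels suggest where to doubt, but the remedy comes from helical bundles. There, a scaffold-only disulfide distant from the motif can beat adjacent ones and improve affinity over tenfold, probably through realignment of the helices. The evidence is narrow, and a coiled coil may behave differently. Next, therefore, bridge the far ends of the two helices, seeking Cβ separations of 3.5–4.5 Å and χ3 near ±90°. Measure the purified monomer beside the parent and the local variants, and keep the best by affinity and off-rate.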